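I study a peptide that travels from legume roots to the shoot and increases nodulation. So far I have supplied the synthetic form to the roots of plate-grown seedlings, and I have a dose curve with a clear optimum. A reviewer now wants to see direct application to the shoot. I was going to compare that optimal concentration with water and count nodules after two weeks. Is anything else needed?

You need a fresh dose curve, because a root optimum can have the opposite effect on shoots, probably because shoot delivery bypasses the endodermis. In plate-grown Medicago, SymCEP7 works best on roots near 1 µM. On petioles, that concentration reduces and delays nodulation, 100 nM does nothing detectable, and 10 pM to 10 nM promotes it. This reversal is established only for that system, so find your own thresholds.

Run water and tenfold steps from 1 pM to 1 µM, with about 24 plants each. Keeping shoots off the agar, give four-day-old seedlings 10 µl on the cotyledon petioles, replenished daily for five days without runoff. Begin by inoculation, since a day later may miss the roots' brief susceptibility. Root comparators need a head start of at least 48 hours.

Score early and at 14 days, test each level against water two-sided, and repeat independently. Follow a disappointing result with lower doses. Finally, check that any promotion vanishes in the receptor mutant.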